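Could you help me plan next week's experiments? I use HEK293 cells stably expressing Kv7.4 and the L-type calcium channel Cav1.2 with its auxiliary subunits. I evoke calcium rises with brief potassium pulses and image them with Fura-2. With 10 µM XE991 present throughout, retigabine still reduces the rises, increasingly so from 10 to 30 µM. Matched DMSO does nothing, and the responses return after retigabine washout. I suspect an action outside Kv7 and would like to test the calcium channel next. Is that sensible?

Go ahead and test the calcium channel directly. An opener's effect in XE991 can mislead when cells rely on Kv7.5-containing channels, because 10 µM leaves about half their current and retigabine can raise that remainder beyond the original level. Your line expresses Kv7.4. That dose removes most of its current, and retigabine brings very little back, so another target is the reasonable reading.

1. Set up whole-cell recordings with a cesium-based pipette solution to suppress potassium currents and barium as the charge carrier. Keep 10 µM XE991 in the bath to match your imaging conditions.

2. Hold at −80 mV and step to about 0 mV at regular intervals until the inward current is stable. Controlling voltage separates direct inhibition from effects on membrane potential.

3. Apply retigabine at the concentrations you used for imaging, keeping DMSO constant, and then wash it out. Interleave vehicle-only recordings of equal length, since L-type currents tend to run down.

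4. Repeat from a less negative holding potential, because inhibition can depend on channel state. Finish with nifedipine to confirm the current's identity.

5. Calculate fractional inhibition as 1 − (current in retigabine/current before retigabine), allowing for the rundown seen in vehicle. Compare the effective concentrations with those that reduce your calcium signal.

Reversible inhibition over a similar range would support Cav1.2 as the target. If the current is unaffected, examine calcium handling and optical interference with the dye next.

Reports on these two drugs are not uniform across labs, so look at the XE991 trace from your line's routine validation to confirm the expected strong block. There is no reason to delay the calcium channel recordings for a subunit survey.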